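A mouse can perform memory tasks normally while many of its hippocampal neurons lack a receptor's currents after a conditional deletion. The remaining cells possibly suffice, and only recording from individual neurons shows how much is gone. In general, success at a task says little about the supply of something when a fraction will do.

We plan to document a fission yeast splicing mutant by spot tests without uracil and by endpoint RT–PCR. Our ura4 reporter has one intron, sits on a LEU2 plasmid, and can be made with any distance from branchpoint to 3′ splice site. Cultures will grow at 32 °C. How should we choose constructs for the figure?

Colony growth, like the mouse's performance, can rest on a small remnant, here of spliced message. A construct that starves the mutant may therefore barely splice in wild type, and reusing it for RT–PCR would make the strains look alike. Unlike single-cell recording, a gel can miss that remnant, so changing instruments is not enough. Each assay needs a reporter within its own range.

1. Build spacings of 12, 16, 21 and 30 nucleotides, without creating a nearer acceptor site.
2. Test all four in both strains by both assays.
3. For plates, take one on which only wild type grows, trying 30 first.
4. For gels, take one with a clear wild-type product that is reduced in the mutant, trying 21 first. Both strains may grow.
5. Show the whole series together.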